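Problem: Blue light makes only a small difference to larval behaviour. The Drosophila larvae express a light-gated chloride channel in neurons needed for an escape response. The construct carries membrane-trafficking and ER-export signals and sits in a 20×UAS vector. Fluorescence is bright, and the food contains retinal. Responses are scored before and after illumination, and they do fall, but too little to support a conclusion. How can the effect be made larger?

Most people would first add a second transgene copy, which may shrink the effect further. Trafficking signals deliver the channel to the surface more efficiently, so less expression is needed. An excess can weaken behaviour before any light, leaving little to suppress.

Compare unilluminated, dark-reared, retinal-fed larvae with both parental controls and with siblings raised without retinal.

If they already respond poorly, exclude light leaks and then lower expression. Move the insert into a 5×UAS vector such as pUAST-attB at attP2, omitting boosters such as Syn21 as a precaution. For the trafficking-enhanced silencer Aion in nociceptive interneurons, 5×UAS is enough, whereas 20×UAS can impair the baseline. The fact that your present line responds to light does not clear it.

Raise expression only if the baseline is normal and silencing is inadequate. Accept a line that starts like controls, responds clearly less during silencing and recovers afterwards.

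The defect's cause is unknown, and the evidence covers one opsin in one circuit, so repeat the dark comparison with each driver.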